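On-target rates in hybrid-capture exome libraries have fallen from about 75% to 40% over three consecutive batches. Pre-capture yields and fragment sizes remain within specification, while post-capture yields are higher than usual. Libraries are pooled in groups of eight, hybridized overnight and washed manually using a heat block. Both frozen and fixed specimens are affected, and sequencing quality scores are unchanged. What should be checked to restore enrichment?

Check the temperature of the stringent washes first. Higher post-capture yield with lower on-target rate means that nonspecific DNA is being retained, and a heat block running cool is the likeliest reason. Normal pre-capture metrics and the effect on both specimen types also point to the capture step.

The causes worth checking, in order, are these:

- The washes may be too cool. Put a calibrated probe in a tube of buffer in several block positions and compare with the protocol, commonly 65°C to 70°C for the hottest wash, depending on the kit. A drop of a few degrees matters. Recalibrate or replace the block, make sure the tubes fit snugly, and preheat buffers for at least 15 minutes.
- Wash handling may have changed. A new operator or larger batches can mean more cooling on the magnet. Handle one or two captures at a time, resuspend beads fully, keep the full incubation times, remove all supernatant, and make any specified transfers to fresh tubes.
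- Blocking may be inadequate. Confirm that the blockers match the current adapters and index length, and that Cot-1 DNA is added at the correct amount. Otherwise, off-target fragments are carried along through adapters or repeats. Replace suspect stocks and check the total pool mass.
- Buffers or hybridization conditions may be off. Prepare fresh wash dilutions, dissolve any precipitate, and check the cycler program, heated lid and overnight volume loss.

Start with the temperature measurement and a review of what changed three batches ago. Existing data can also help, since a marked rise in Alu and other repeats among off-target reads suggests a Cot-1 problem.

Then recapture a previously successful pool at verified temperatures, comparing current and fresh reagents. One or two million read pairs each is enough. Recovery in both implicates temperature or handling, while recovery only with fresh reagents implicates the stocks. If neither recovers, try new probe and bead lots and send the results to the vendor.

Leftover pre-capture libraries from the affected batches can be recaptured once enrichment is restored.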